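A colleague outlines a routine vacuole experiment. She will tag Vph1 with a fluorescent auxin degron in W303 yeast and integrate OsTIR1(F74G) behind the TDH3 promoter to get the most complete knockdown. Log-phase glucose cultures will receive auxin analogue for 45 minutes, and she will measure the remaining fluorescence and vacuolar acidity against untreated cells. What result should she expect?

She should expect depletion, but none of the advantage she wants from TDH3. The moderate ADH1 promoter already makes enough receptor that it is not limiting. With Vph1, TDH3 actually leaves a larger fraction of the starting protein, for reasons that are unsettled. It can also remove more protein before auxin arrives, so her untreated cells may be a poorer reference for normal acidity.

I would revise the plan to use one integrated copy of OsTIR1(F74G) under the shortened ADH1 promoter, about 700 bp long. With a C-terminal mIAA7-mNeonGreen tag and 0.5 µM adamantyl-auxin, Vph1 falls by about 90% in half an hour and by over 95% in an hour. Some basal loss will remain.

She should also include tagged cells lacking receptor and express all background-subtracted signals relative to theirs, since comparing treated with untreated cells hides that loss. TDH3 would deserve a place only if it left less Vph1 at 45 minutes in a parallel comparison, with acceptable basal loss. I recommend building the ADH1 strain.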